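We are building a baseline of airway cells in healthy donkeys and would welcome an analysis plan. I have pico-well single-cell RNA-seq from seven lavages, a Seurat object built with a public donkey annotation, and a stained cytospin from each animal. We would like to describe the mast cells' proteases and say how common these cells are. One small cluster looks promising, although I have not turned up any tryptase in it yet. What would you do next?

Start by finding out whether tryptase has been counted under a different name. Looking up human symbols and unnamed loci misses that possibility, and product descriptions help only when they are correct. In the horse EquCab3.0 annotation, reportedly NCBI release 103, tryptase seems to be labelled RET. Your donkey reference may be correct or may have a different error, so test it directly.

1. Establish the cluster's identity without tryptase, using MS4A2, FCER1A, LTC4S, HPGDS and GATA2.

2. Name that cluster "mast", run `m <- FindMarkers(obj, ident.1 = "mast", only.pos = TRUE)`, and view `head(m[order(-m$avg_log2FC), ], 30)`. Flag names that are biologically surprising, including RET if it appears.

3. Obtain each candidate's protein from the annotation that produced your matrix, translating the coding sequence if necessary, and align it with human tryptases. Spend most of your care here. Require high homology and conservation of the catalytic histidine, aspartate and serine. Length is a useful screen, as tryptase runs to about 275 residues and the RET kinase to about 1,100.

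4. Pass the matching gene's current symbol to `FeaturePlot` and `VlnPlot`. Its expression should fall in the cells carrying MS4A2 and FCER1A.

5. If both checks agree, label it "tryptase (annotated as X)", substituting that symbol, and correct your mapping before any orthologue conversion or pathway work. The evidence will be strong but indirect, and will not separate TPSAB1 from TPSB2. Without a protein match, leave the names alone.

6. Assess abundance against differential counts from your cytospins. In horse lavage, sequencing tends to recover too few mast cells and granulocytes, and looser filtering is unlikely to bring them back. A small donkey cluster therefore need not mean a rare population.

For future samples, loading within an hour in medium containing serum and RNase inhibitor may improve overall proportions. Support for this is thin, and you should not expect it to rescue mast cells, so keep checking against matched cytology.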